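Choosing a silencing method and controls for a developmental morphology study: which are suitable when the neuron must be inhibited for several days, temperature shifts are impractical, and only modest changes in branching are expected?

Assuming this is Drosophila, I would use UAS-Kir2.1 with a sparse driver at a constant 25°C. It hyperpolarises the neuron for days without needing a trigger. The best control is a non-conducting Kir2.1 mutant, ideally with the same tag and insertion site, because expressing an extra membrane protein can itself cause changes as large as those you expect. Include a reporter-only group to reveal that, matching genetic background and UAS copy number. Trace a separate membrane marker, since the channel's tag may not fill fine branches.

If the question concerns transmitter release, choose tetanus toxin light chain with its inactive counterpart, IMPTNT. It blocks evoked release at most fast chemical synapses but leaves spiking and gap junctions intact, and it may also affect growth directly through vesicle trafficking. IMPTNT can itself shift branching slightly, possibly through residual activity, which could hide a modest effect. Keep expression moderate, and compare both toxin lines with the reporter-only group as well as with each other. If Kir2.1 damages the cells, try a weaker driver or dORK-ΔC, which has a non-conducting partner, dORK-ΔNC.

When silencing must start at a particular stage, use GeneSwitch with RU486, including vehicle-only and drug-fed control animals because it can leak and the drug has effects of its own. Expect induction to take around a day, and remember that embryos and pupae don't feed. GtACR1 gives sharper timing, but days of illumination bring heating and chloride shifts, so I would reserve it for short windows. Shibire-ts and Gal80-ts both need the temperature shifts you can't use.

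Before the main experiment, confirm that the driver is active throughout the window and that the cells are still silenced at its end, by recording or calcium imaging. Rear all groups together at controlled density, stage by developmental landmarks, and trace coded images. Treat the animal as the unit of replication and set numbers from pilot variance: detecting a 15% change with a 15% standard deviation takes about 17 animals per group for 80% power. If two different silencers give the same phenotype, you have a much stronger case.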